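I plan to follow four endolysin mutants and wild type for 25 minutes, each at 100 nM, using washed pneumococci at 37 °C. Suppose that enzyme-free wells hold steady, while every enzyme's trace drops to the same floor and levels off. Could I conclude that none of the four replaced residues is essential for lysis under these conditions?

Pneumococci can burst unaided, but steady enzyme-free wells would dispose of that worry.

Your design also resembles a risky one, in which possibly weakened samples get only the time that a healthy one needs. Anything still on its way is then recorded as a failure. An impaired endolysin can sit nearly idle for an hour and then lyse rapidly, which is why flat traces call for at least three hours of recording.

That error needs a reaction that is unfinished when you stop. In the outcome you describe, all of them have finished, and further watching could reveal no hidden activity.

So yes, the conclusion would hold. Keep your 25-minute run, show the traces beside the controls, and report that each mutant clears the suspension at 100 nM.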